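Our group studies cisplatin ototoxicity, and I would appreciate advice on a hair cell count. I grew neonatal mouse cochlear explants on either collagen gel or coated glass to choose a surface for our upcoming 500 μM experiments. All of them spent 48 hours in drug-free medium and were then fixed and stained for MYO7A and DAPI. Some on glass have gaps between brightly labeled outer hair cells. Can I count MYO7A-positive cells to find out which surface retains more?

Yes, an ordinary MYO7A count suits this comparison. The marker becomes misleading after exposures such as 500 μM cisplatin for a day, when intact hair cells can lose their staining, probably because they make too little protein. Your explants were kept in drug-free medium throughout, so that cause is absent and you can read the gaps as missing cells.

1. Code the slides so that the person counting does not know the surface, as far as the preparations allow.
2. Choose segments at the same relative distance from the base in every explant. Select them by position before looking for gaps, and use the same number in each.
3. Set one rule for excluding folds and obvious dissection tears. Record exclusions and detached explants for each surface, since poor attachment matters to your choice.
4. Acquire stacks through the full depth of the hair cell layer with consistent settings. Tissue on gel may sit at a different height or tilt, so set the upper and lower limits for each field.
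5. Count each MYO7A-positive cell body with an intact DAPI-stained nucleus once. Keep inner and outer hair cells separate.
6. Measure the segment length along the inner hair cell row. Cells per 100 μm equals 100 × cell count ÷ length in micrometers. Note any obvious spreading, which can change density.
7. Average the segments to obtain one value per explant. Report the difference between surfaces with a confidence interval, pairing ears if each pup contributed one to each surface.

Choose the surface that gives reliable attachment and the most complete rows. These slides need no additional stain or recovery period. Once you begin the high-dose cisplatin work, score survival from phalloidin and nuclei, but your present labels are sufficient to choose the surface.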